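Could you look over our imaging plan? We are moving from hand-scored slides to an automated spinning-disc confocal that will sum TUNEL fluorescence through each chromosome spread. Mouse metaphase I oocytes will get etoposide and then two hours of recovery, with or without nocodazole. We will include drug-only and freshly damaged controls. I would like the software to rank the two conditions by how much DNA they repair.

Base the ranking on a comet assay. On any microscope, TUNEL will fall further in nocodazole while substantial damage remains, so your software would reward oocytes that are still damaged. Your controls will miss this because the drop develops during recovery. Before spreading, set aside undamaged, freshly damaged and recovered oocytes, each with and without nocodazole, for alkaline comets. For each condition and replicate, use tail DNA to calculate the fraction remaining as (recovered − undamaged)/(freshly damaged − undamaged). Rank nocodazole first only if its comet fraction is smaller.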